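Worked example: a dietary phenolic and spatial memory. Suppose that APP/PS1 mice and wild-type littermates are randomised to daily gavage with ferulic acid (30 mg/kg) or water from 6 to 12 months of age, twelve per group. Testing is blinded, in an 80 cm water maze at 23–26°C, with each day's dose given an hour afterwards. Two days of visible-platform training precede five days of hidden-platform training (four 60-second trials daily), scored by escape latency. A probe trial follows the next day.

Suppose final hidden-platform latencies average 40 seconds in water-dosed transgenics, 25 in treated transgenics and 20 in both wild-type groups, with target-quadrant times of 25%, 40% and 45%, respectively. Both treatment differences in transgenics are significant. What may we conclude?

If a memory interpretation proved wrong, the most plausible cause would be that treated transgenics simply swam better or were keener to escape. Latency depends on speed, and a fall from 40 to 25 seconds could arise from swimming about 60% faster along the same route. A difference that large should be obvious during visible-platform training, which requires the same swimming and motivation, as well as adequate vision.

A subtler difference might escape that check, but it would still have to explain the probe trial. A mouse that does not know the location spends about 25% of its time in the target quadrant whether it swims quickly or slowly. Untreated transgenics are at that level, while treated ones reach 40%, close to the wild-type 45%. Greater speed cannot create that preference. Extensive floating or wall-hugging could conceal knowledge in the untreated group, but it should also show in visible trials and swim paths. The identical wild-type results further argue against a general boost in performance.

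The other candidate is an acute effect of dosing on arousal or movement. Each dose follows testing, leaving nearly a day before the next session, and ferulic acid is cleared rapidly. Controls receive the same gavage, so neither acute stimulation nor handling is a likely explanation.

The reasonable conclusion is that six months of ferulic acid improved spatial learning and memory in these APP/PS1 mice, with no apparent benefit in wild types. Provided visible-platform performance was comparable, a motor or motivational explanation is unlikely. Treatment closed about three quarters of the gap on both measures, namely 15 of 20 seconds and 15 of 20 percentage points. This supports substantial mitigation of the deficit in this model, without establishing the mechanism or distinguishing prevention from reversal.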